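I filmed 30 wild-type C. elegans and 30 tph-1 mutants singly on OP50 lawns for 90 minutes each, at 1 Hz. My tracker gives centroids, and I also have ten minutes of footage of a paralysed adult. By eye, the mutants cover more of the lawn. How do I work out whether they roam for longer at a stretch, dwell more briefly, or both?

**Best answer:** Both questions depend on unbroken bouts. An ordinary Gaussian hidden Markov model can turn one centroid jump into two state changes, log transform or not. Give the model Student's t emissions with ν = 5 and scale matrix 3C/5, where C is the covariance.

For inputs, flag reversals where v₁·v₂ < 0 and give each state its own reversal probability. Turning angle adds mostly noise beyond that. Include speed and acceleration, which correlate during dwelling. Acceleration is |v₂−v₁|/Δt, or |v₂+v₁|/Δt at a reversal. Apply asinh(value/noise) to both, using your paralysed adult for the noise.

Start from two copies of a one-state fit, slightly offset in speed. Iterate forward-backward and weighted-moment updates with **C pooled and the switching probability held at 1/86,400 per frame**. These constraints stop lone frames from dictating the labels. Release them for one final pass.

Refit time-shuffled features, which should barely switch. Report durations under several penalties, since they can move severalfold. Use common states to compare genotypes, then fit worms individually in case mutant roaming itself differs.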